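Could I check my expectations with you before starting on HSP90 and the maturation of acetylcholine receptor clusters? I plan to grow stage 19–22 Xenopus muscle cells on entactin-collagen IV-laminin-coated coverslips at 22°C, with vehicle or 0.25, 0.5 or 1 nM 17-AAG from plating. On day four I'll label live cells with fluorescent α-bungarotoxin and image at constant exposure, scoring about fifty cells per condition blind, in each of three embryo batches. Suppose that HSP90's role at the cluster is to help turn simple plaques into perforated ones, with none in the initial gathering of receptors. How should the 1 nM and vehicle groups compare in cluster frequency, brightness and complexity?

On your premise, the matrix should still gather receptors into plaques when HSP90 is inhibited, and only their remodelling should suffer. Drug is present before perforation begins, and labelling on day four will show the surface receptors however they are arranged.

One concern is that inhibiting a general chaperone could reduce receptor synthesis or delivery, giving fewer, dimmer clusters. That would need substantial loss of HSP90 function, and broad client depletion usually takes roughly tens to hundreds of nanomolar 17-AAG. It is unlikely at 1 nM.

The opposite concern is too little inhibition. Your doses are low, but 17-AAG accumulates in cells and you are exposing them for four days, so a partial effect is reasonable. I wouldn't expect a complete block, and unchanged morphology would need a higher dose or evidence of target engagement before it counted against your idea.

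I would expect the 1 nM and vehicle groups to have about the same cluster frequency and broadly similar brightness, with lower complexity at 1 nM: fewer perforated clusters and correspondingly more simple plaques. Measure brightness within receptor-occupied pixels, since averaging over holes makes perforated clusters look dimmer. The perforated fraction should be your most informative readout, with smaller shifts at the lower doses.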